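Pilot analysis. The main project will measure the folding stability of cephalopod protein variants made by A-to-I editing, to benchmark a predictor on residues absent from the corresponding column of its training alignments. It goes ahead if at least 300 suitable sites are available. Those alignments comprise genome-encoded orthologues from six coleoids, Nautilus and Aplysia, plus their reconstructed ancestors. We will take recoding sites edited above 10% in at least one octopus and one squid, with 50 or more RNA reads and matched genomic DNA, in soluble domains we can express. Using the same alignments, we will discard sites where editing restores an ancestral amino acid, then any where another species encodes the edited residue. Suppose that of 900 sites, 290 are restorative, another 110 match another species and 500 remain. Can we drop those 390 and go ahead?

Your benchmark needs each edited residue to be absent from its training column, so I would first ask whether one could pass both filters and still have been seen by the predictor. That could happen if the alignments contained transcript-derived sequences, which can carry edits, but yours are genome-encoded. It could also happen if you filtered against a narrower set than you trained on, but you use the same alignments, covering both ancestors and living species. The comparison that would expose contamination is therefore the filtering you have already specified.

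Could the ancestral reconstructions be wrong, or eight species be too few? Either would matter if you claimed that these residues had never occurred in evolution. You only need them to be absent from the training columns, and even a mistaken ancestor is part of what the predictor saw.

Next, removing restorative and shared residues probably removes many well-tolerated substitutions, so the remainder may lean towards destabilising changes. That would bias a conclusion about whether editing is generally beneficial or harmful. Here, though, unseen residues are the population you want to test, and putting the 390 back would defeat the purpose.

That leaves whether the survivors are real and usable. Matched genomic DNA guards against mistaking polymorphisms for edits, while your read threshold and editing above 10% in both an octopus and a squid make sequencing error an unlikely explanation. You have already restricted the sites to soluble domains you can express. The 110 are additional to the 290, so the count of 500 holds and clears your requirement by 200.

I am confident that the exclusions fit your question. On those counts, drop the 390 and go ahead with the remaining 500.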